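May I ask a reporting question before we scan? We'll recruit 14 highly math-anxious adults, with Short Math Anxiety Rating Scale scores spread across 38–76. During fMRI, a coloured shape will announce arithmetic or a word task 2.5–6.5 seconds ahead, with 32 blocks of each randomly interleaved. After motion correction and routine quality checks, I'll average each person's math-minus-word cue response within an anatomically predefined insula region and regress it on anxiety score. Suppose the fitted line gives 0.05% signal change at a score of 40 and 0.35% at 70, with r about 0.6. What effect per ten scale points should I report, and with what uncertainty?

Your line rises by 0.30 percentage points over 30 scale points, so the main question is whether anything in the procedure makes that slope misleading.

The coloured shape is a visual stimulus as well as a label. However, any fixed response to its colour or form shifts everyone's contrast alike and moves the intercept. To produce your slope, that sensory difference would have to grow substantially with math anxiety, which is unlikely for simple shapes.

The delay also does more than separate cue from task, because it is short enough for their haemodynamic responses to overlap. Arithmetic activity could therefore leak into the cue estimate. Your variable delay and 32 randomly interleaved blocks per condition give reasonable means to separate them, provided cues and tasks have their own regressors. I would expect mainly some lost precision, which is already reflected in the scatter around your line.

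Finally, averaging within a mask dilutes a focal response, and choosing voxels by their correlation with anxiety would inflate it badly in 14 people. Your region is anatomically predefined, so that inflation doesn't arise, and dilution simply means that the estimate describes the whole region.

For the uncertainty, r = 0.6 with 12 degrees of freedom gives t = 0.6 × √12 / 0.8, or about 2.6. The standard error per ten points is therefore 0.10 / 2.6, or about 0.038. Multiplying by the critical t of 2.18 gives a margin of about 0.084.

I would report an increase of 0.10 percentage points of math-minus-word signal change per ten scale points, with a 95% confidence interval of roughly 0.02 to 0.18 (standard error about 0.04, n = 14, two-sided p about 0.02). Describe it as an association among highly math-anxious adults scoring 38–76, positive in direction but imprecise in size, and take the final interval from the actual regression.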